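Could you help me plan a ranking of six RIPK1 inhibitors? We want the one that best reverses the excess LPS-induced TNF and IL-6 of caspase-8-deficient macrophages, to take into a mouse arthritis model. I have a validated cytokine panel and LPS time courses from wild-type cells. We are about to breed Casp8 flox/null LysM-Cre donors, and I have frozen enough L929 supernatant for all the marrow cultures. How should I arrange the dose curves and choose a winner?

Your ranking depends on having an excess to reverse, so change the cell source first. Flox/null marrow in L929 medium can produce healthy macrophages that retain caspase-8. A single excision may kill progenitors while they still depend on the protein, leaving those that avoided recombination. All six compounds could then look inactive.

1. Breed Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox littermates, excluding the null allele. Needing two excisions is thought to defer the loss to a safer stage.
2. Differentiate with 100 ng/mL recombinant M-CSF in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. Leave Ripk3 intact and omit necrostatin-1 during growth, since continuous rescue would erase much of your assay window.
3. Transfer 1.75 million cells to each well of six-well plates on day 6. Establish deletion by PCR and immunoblot, and compare cell recovery and macrophage markers between genotypes.
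4. Run a pilot on day 7 with 10 ng/mL LPS, harvesting at 3, 6 and 12 hours. Look for raised TNF and IL-6 that fall when 30 µM necrostatin-1 is added with the LPS.
5. At the best time point, test a dilution series of each compound, added at stimulation, in both genotypes. Include vehicle and unstimulated wells, and treat each mouse as a replicate.
6. Calculate reversal as (knockout vehicle − knockout treated) / (knockout vehicle − control vehicle), using the stimulated wells. Fit the curves and rank by potency and maximum reversal.
7. Read LDH throughout, so that toxicity is not scored as efficacy. Expect a higher baseline in deficient cells.

Treat the pilot as a real decision point, because other groups have had uneven results. The timing account and the need for so much M-CSF are both unverified, so adopt genotype and medium together. If recovery or deletion remains inadequate, an Mlkl- or Ripk3-deficient background with matched controls is a fallback, but you would need to show that a cytokine excess remains.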